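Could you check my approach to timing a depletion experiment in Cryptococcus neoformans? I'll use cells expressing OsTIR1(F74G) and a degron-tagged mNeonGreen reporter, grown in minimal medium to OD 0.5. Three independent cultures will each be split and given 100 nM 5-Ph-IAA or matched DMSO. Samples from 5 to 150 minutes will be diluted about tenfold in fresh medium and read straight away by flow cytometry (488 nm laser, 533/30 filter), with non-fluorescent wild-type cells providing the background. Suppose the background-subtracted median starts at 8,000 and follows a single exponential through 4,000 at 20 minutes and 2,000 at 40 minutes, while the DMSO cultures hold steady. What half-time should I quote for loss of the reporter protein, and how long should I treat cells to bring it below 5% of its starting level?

Quote a half-time of about 20 minutes, and treat for at least 90 minutes. Using 100 minutes gives a more comfortable margin.

The signal halves in each 20-minute interval, giving a rate constant of about 0.035 per minute. Reaching 5%, or 400 units, takes 4.3 half-times, which is about 86 minutes. You should have roughly 4.4% left at 90 minutes and 3.1% at 100. Your series runs to 150 minutes, so it covers that crossing directly.

Fluorescence is a good measure of the reporter here, because the proteasome unfolds and destroys mNeonGreen along with its tag. Diluting the samples lowers the auxin concentration, but reading them straight away leaves too little time for new reporter to be made and mature. The wild-type subtraction removes autofluorescence, and the steady DMSO cultures show that solvent and instrument drift aren't causing the decline. Fit each of the three cultures separately and report the mean half-time with its spread.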